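When does "removed" really mean zero?

Software can be set to erase the natural wobble in the vowels that speakers hear themselves say. Much of it still reaches the headphones, probably through tracking and filtering errors, so speech corrections can falsely seem independent of hearing.

The antibacterial protein colicin N needs a surface sugar to make E. coli leak potassium. Deleting an enzyme that supplies the sugar leaves leakage nearly normal, possibly because enough receptor remains.

In both, an intended absence may be mistaken for a real one.

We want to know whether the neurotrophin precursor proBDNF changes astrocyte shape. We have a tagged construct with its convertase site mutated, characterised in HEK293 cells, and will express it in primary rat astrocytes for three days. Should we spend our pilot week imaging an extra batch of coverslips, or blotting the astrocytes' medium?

Here too, a disabling step is taken on trust, and whatever survives it could drive the response.

- The mutation matches the software setting and the deletion.
- Any mature BDNF matches the remaining wobble and receptor.
- A shape change matches the persisting response, and would be wrongly credited to precursor.

Escape is only a suspicion for proBDNF, but it has a precedent. The GDF15 mutant R193A resists processing in SW480 cells yet yields mature-sized protein in Caco-2, possibly through a second motif at residues 209–212.

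Choose the blot. Scan the whole precursor for backup convertase motifs, and check that their products would keep your tag. Compare medium from astrocytes carrying empty vector, wild type and mutant, alongside the HEK293 mutant. Attribute shape changes to precursor only if mature protein is negligible in the astrocytes' medium.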